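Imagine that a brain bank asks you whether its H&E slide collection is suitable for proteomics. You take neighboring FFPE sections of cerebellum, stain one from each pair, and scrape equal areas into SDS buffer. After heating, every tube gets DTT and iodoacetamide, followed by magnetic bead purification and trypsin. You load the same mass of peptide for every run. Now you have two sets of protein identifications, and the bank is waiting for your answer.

A quick report would say that the lists look alike, so staining costs nothing. But by loading equal masses, you erased the very difference you needed to see. The stained tubes may have held only a fifth as much peptide, and for a tiny specimen that could mean no usable run.

The trouble arises when you reduce and alkylate in the H&E lysate itself. We suspect that eosin reacts with iodoacetamide and hampers digestion, though that remains unproven. Your bead washes came afterward, when you could no longer count on them to help.

So purify first. Leave both reagents out of the extraction, add SP3 beads and 2.5 volumes of acetonitrile, and shake for ten minutes. Wash two times in 70% ethanol, then in acetonitrile. Move the beads into ammonium bicarbonate, and there you reduce, alkylate and digest.

This advice rests on limited evidence, so test each order with several donors. Measure total peptide by fluorescence, and divide each stained section's yield by its unstained neighbor's. When purification comes first, that number should be close to one.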